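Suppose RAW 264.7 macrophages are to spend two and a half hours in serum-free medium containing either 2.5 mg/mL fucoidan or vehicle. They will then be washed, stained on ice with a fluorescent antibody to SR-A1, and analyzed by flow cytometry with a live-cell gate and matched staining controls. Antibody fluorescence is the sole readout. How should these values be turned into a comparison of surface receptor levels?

Begin with where the light comes from. A stained cell's signal is background plus a contribution from antibody bound at its surface. With consistent staining and instrument settings, write F = B + kR, where F is median fluorescence, B is background, R is surface receptor level and k is a shared constant. Subtracting background and dividing cancels k:

Relative surface SR-A1 = (F with fucoidan − its background) / (F with vehicle − its background).

An uptake measurement would need more. High-dose fucoidan raises uptake of bare PEGylated polymersomes in these cells without serum, so a coated-particle ratio cannot be assumed to reflect blockade alone. There, you would also measure bare particles with and without the same dose.

Here the signal comes from surface antibody, and particle uptake appears nowhere in the equation. Bare-particle wells would have nothing to control for. This treatment does not detectably change surface SR-A1, so expect a ratio near one. Calculate it across replicates and report it in the usual way.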